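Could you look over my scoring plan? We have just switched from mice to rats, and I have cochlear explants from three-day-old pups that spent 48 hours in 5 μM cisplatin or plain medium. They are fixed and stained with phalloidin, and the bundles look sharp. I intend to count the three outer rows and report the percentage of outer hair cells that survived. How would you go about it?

A hair bundle can stay on the surface after its cell body has gone. Cisplatin causes this decapitation, so phalloidin counts can credit you with cells that no longer exist. In neonatal mouse explants at your exposure, expect it in something like 7% of cells. That rough figure may not carry over to rats, so measure your own.

Add a myosin VIIa antibody to label the bodies in both groups. Choose matched 220 μm stretches, 20% of the way from each end, and keep apex and base separate. Collect stacks from the bundles down through the bodies, then follow each bundle plane by plane. A projection can make a neighbor's body look like its own.

Accept a bundle as an intact survivor only when it has a body attached. Keep separate tallies of orphaned bundles and of bodies lacking bundles, which may still be alive. Percent intact survival is 100 × mean treated intact count / mean control intact count. Also report the fraction of bundles that were orphaned in each group, which shows how far surface counts mislead in your rats.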